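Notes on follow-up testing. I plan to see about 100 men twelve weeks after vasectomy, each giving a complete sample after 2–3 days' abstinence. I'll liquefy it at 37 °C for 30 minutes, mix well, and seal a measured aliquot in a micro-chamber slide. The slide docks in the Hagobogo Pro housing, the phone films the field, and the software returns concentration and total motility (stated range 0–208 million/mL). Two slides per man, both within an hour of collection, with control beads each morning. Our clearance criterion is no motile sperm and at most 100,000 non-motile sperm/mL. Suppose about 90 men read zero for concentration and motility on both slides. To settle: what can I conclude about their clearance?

The software counts sperm in a thin filmed layer, so its sensitivity depends on the volume it sees. As a rough illustration, a field of 1 mm² that is 10 µm deep holds 10 nL. At 100,000 sperm/mL, that averages one sperm per field, and both slides would be empty by chance about 14% of the time. At 10,000 motile sperm/mL, a clear failure, both would be empty about 80% of the time. A range starting at zero does not specify a detection limit, and the beads do not test recognition of rare sperm.

I therefore cannot clear these 90 men on their readings. The zeros argue against high residual counts, and most of the men probably have had successful vasectomies, but I cannot identify the exceptions. Each needs a fresh sample examined within an hour by phase-contrast microscopy, using a large-volume chamber or a wet preparation followed by a search of the centrifuged pellet. They should continue contraception until that examination meets the criterion.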